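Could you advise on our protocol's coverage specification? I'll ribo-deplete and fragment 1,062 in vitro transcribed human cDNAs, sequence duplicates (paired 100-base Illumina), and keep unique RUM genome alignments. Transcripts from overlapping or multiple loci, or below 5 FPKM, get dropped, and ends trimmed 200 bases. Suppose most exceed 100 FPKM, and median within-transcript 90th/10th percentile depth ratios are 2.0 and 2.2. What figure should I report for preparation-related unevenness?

A full-length transcript enters this protocol with every position represented once, and with no splicing or cellular turnover to change that. It then meets depletion probes, breaks during fragmentation, folds or unfolds as primers bind, and is copied with an efficiency that depends on its sequence. Each step can favour one stretch over another, and these are the effects the specification should capture. Fragments are inherently scarce near the ends, but trimming 200 bases removes most of that effect.

Once sequenced, a fragment could still be lost because it matches several genomic sites or is misaligned across a splice junction. However, paired 100-base reads usually provide a unique anchor, RUM handles junctions, and transcripts from overlapping or multiple loci are already excluded. To set the 10th percentile, mapping troughs would have to cover about a tenth of a transcript, and to set the median they would have to do so in about half of all transcripts. Residual repeats should produce some outliers, but are unlikely to be that widespread.

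The fragment also faces a random chance of being sampled. Assuming roughly 10 million mapped pairs, 100 FPKM corresponds to about 200-fold depth. Counting noise is then about 7%, which alone would give a percentile ratio near 1.2. Independent contributions combine approximately as squares on a log scale, so removing this noise lowers 2.1 only to about 2.05. Sampling would explain the whole ratio only at a depth near 15-fold, which may apply close to the 5 FPKM cutoff but not to the typical transcript here.

The figure to report is about twofold: a median within-transcript 90th/10th percentile depth ratio of 2.1, with duplicates of 2.0 and 2.2. It should be stated as applying to this complete ribo-depletion, library and sequencing workflow, alongside the read depth, filters and end trimming.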